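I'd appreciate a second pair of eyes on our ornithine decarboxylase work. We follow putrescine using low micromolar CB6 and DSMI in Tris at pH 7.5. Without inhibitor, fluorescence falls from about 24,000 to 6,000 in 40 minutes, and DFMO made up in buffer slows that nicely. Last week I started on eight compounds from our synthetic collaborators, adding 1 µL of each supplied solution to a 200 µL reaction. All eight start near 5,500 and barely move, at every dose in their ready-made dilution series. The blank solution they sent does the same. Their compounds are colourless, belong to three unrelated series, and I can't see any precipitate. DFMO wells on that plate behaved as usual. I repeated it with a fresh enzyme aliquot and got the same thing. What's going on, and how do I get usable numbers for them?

Their solvent is almost certainly knocking out the reporter. The blank does it too, and 5,500 is about your fully displaced signal, so there is nothing left to fall. My bet is DMSO, which binds CB6 weakly: 1 µL in 200 µL is 0.5%, or about 70 mM, enough to displace most of the DSMI. Matching the vehicle cannot restore that signal, and these plates say nothing yet about inhibition.

1. Ask exactly what the blank contains. Without enzyme, add 1 µL to CB6/DSMI, alongside clean samples of the same solvent. If both collapse the signal, it is the solvent. If only theirs does, suspect an additive or contaminant, such as an amine.

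2. Request powders and dissolve them in assay buffer, as you do DFMO, checking pH and solubility. Failing that, dry down the supplied solutions, remembering that DMSO is slow to remove and traces matter, and process the blank alongside to confirm it no longer interferes.

3. If they need DMSO, aim for about 0.005% or less, titrating to find your own limit. Match it in every well. At that level a 20 mM stock delivers only 1 µM. For higher doses, run the reaction without reporter, dilute timed aliquots 100-fold into CB6/DSMI and read promptly. Check with matched standards that the diluted putrescine is still detectable.

4. Test each compound without enzyme, with and without putrescine, since the solvent may have hidden direct CB6 binding. Then repeat the dose responses, checking that DFMO behaves normally in the new vehicle.

If dilution costs too much sensitivity, keep the supplied solutions and measure putrescine by LC-MS or dansylation and HPLC, with their blank as the control.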